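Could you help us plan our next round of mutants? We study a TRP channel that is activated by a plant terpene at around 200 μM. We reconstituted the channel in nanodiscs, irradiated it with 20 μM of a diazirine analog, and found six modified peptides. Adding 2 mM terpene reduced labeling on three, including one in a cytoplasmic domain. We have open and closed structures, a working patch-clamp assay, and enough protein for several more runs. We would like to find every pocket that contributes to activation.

Carry all six forward for now, because a real site can stay labeled even at your 100-fold excess. For simple competition, the fraction of labeling left is (1 + P/Kp)/(1 + P/Kp + L/KL). P and L are free probe and terpene concentrations, and Kp and KL are their dissociation constants. If Kp were 1 μM and KL were 200 μM, about two thirds would remain under your conditions. A pocket that holds both molecules could also escape protection.

1. Tabulate all confident adducts, and mark stretches without peptide coverage as untested.
2. Express each peptide's labeling as its labeled peak area over the sum of labeled and unlabeled areas.
3. Run the probe at 3, 10, 30 and 100 μM, adjusted to span its active range. Look for early labeling that levels off. Judge the curve's shape, since its height depends on local chemistry.
4. Replicate the competition at low probe concentration, and retry resistant sites at the lowest measurable one. Report any that still resist as unresolved, since some may be nonspecific or bind only the probe.
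5. Rank protected sites that label at low concentration first. Put reproducible, unprotected ones that label at low concentration second, advancing them with structural, simulation or functional support. Sites that never saturate or appear only at high concentration go last. Demote the cytoplasmic site if activation survives deletion of that domain.
6. Dock probe and terpene into the open structure. Allow 5–11 Å, or one to two helical turns, between an adduct and the terpene's pocket.
7. Mutate the lining residues, and record baseline gating as well as terpene activation. If some activation persists, return to the second tier.

The case for overlooked sites rests on one protein and a poorly ionizing peptide, so their cause and frequency are unknown. Check that this ranking keeps any pocket independently known in your channel.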